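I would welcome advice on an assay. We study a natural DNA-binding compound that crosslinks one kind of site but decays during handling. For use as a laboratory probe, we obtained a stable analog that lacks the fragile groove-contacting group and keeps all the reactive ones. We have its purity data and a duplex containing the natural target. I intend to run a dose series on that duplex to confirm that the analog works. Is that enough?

A crosslink band appears when a compound first settles into a site and then reacts. Your missing group may have both secured the natural target and excluded other sites. Without it, the preference could flip, leaving your target nearly untouched while formerly rejected sites react well. That possibility rests on sparse evidence, so test it. Run both compounds on matched target and rejected duplexes, keeping each below saturation on its best substrate. Rank the crosslinked fractions separately for each compound. If the orders differ, the analog cannot represent the natural compound's selectivity.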